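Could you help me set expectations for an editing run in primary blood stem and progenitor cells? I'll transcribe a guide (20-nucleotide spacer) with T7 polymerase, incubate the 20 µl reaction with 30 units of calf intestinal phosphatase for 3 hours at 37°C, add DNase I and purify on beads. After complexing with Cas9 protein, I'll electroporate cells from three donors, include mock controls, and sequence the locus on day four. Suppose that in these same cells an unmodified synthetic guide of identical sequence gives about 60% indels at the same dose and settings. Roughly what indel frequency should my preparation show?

I first ask what separates this guide from the synthetic one, given identical sequences. T7 leaves a 5′ triphosphate, which can activate RIG-I in these cells, causing interferon signalling and loss of the cells that took up most guide. Mock controls wouldn't cancel that. However, the phosphatase should leave a 5′ hydroxyl, just as on the synthetic guide.

Could leftover nucleotides swamp the enzyme in the crude reaction? I estimate a few micromoles of removable phosphate at most, against a nominal capacity of roughly 30 micromoles per minute. Even with a suboptimal buffer and phosphate inhibition, three hours gives a wide margin. A trace of triphosphate might induce some interferon, but it is unlikely to kill enough cells to shift editing much.

I also wonder whether equal doses contain equal active guide. Free nucleotides and abortive transcripts would inflate the absorbance reading, but beads remove most of them, and a few extra 3′ bases are generally tolerated. Neither guide has protective modifications, so their stability once bound to Cas9 should be similar.

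I would therefore expect about 60% indels on day four, essentially matching the synthetic guide, with individual donors at roughly 50 to 70% and mocks near zero.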